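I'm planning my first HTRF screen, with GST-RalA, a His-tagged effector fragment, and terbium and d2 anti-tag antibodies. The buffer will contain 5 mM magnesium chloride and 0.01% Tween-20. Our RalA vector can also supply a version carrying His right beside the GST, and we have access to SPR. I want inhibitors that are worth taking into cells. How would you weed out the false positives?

It would be natural to use that doubly tagged version alone and discard whatever lowers its signal. Consider what this assumes: that taking away one partner takes away every real site of action. In fact, any pocket on the remaining protein survives, and occupying it may change the readout.

Your two tags are adjacent, so it might seem that no RalA ligand could separate them. But GST forms dimers, and part of the signal may travel from one molecule to another, where a ligand could influence it. Nobody has established that mechanism. Still, real binders can inhibit a control with tags at opposite ends of a GTPase, and if your untested layout behaves likewise, you could throw out your best compounds as false positives.

A hit that works without the effector should therefore be kept until it has faced the tags alone. Prepare His-GST alongside His-GST-RalA. Adjust the RalA construct to give the same signal as your screen, and use His-GST at an equal concentration, changing neither antibodies nor buffer. Collect dose responses in all three assays.

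Discard compounds that inhibit His-GST at roughly their screening potency. Retain those that affect neither control, whose binding site is still unknown. Retain as candidate RalA binders those that inhibit His-GST-RalA but leave His-GST flat. Then take both retained groups to SPR, using RalA without GST, to find out which bind it.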